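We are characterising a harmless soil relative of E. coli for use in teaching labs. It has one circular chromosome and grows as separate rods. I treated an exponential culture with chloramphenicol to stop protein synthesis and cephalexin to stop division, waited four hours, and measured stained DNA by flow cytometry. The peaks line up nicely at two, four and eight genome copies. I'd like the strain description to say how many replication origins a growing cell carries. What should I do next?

Repeat the measurement with rifampicin before putting an origin number in the description. In E. coli, chloramphenicol blocks translation almost at once but allows new replication rounds to start for longer than rifampicin does. Cells about to initiate move from two copies to four, or from four to eight. Those rounds are completed, so nicely aligned peaks cannot reveal the overcount.

The excess can be around a quarter in E. coli. Laboratories disagree about the effect, however, and your organism may behave differently, so test it directly.

1. Establish working doses. Start from the E. coli amounts of 300 µg/ml rifampicin, 200 µg/ml chloramphenicol and 36 µg/ml cephalexin. Confirm that your isolate is susceptible and that cell numbers stop rising.
2. Divide one exponential culture between two flasks. At the same moment, give one rifampicin with cephalexin and the other chloramphenicol with cephalexin.
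3. Sample both until their histograms no longer change. Allow about four hours initially, and expect that chloramphenicol may need longer than rifampicin.
4. Confirm that the peaks are discrete. If unsure, use qPCR to see whether the origin-to-terminus ratio is close to one. This tells you that forks finished, but not when initiation ceased.
5. For each flask, multiply every chromosome number by its fraction of cells and add the products.
6. Divide the chloramphenicol mean by the rifampicin mean. A ratio above one, with cells displaced into higher peaks, estimates the excess under your conditions.

If rifampicin gives a complete runout, use its mean and name the treatment, remembering that even this drug may not stop initiation instantly. If its peaks remain unresolved, do not extract an origin count from them.

Meanwhile, describe your existing value as chromosomes per cell after chloramphenicol treatment. With division blocked and forks finished, it is an upper limit on the origins originally present.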